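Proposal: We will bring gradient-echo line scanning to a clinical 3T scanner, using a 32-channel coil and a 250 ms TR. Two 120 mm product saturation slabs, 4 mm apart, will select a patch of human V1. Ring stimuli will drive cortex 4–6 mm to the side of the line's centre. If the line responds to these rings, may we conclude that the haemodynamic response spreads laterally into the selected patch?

Review: The inference requires that tissue just past a prescribed border be invisible. Yet suppression builds up over a distance that grows with the thickness of the band, and an acquisition without lateral encoding credits all remaining signal to the line. The driven cortex lies only 2–4 mm inside a 120 mm slab. It may well be recorded directly, producing apparent spread even if none occurs, so the conclusion would not follow.

At 7T, product slabs can leave lines much wider than the nominal gap. Some set-ups produce 7–9 mm at +4 mm, and others must overlap to become that narrow. I suspect similar broadening at 3T, although its size needs measuring.

Please add phase-encoded images at functional timing, including one without saturation. Lower the gap from +4 mm, continuing below zero only while the centre retains enough signal. Report the half-maximum width, the fraction of signal outside the intended 4 mm, and the residue at the driven location. If excluding that location extinguishes too much of the line, adopt thin, sharp inner bands plus thick outer bands, which achieve about 4 mm at 7T, and confirm that they suppress it.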